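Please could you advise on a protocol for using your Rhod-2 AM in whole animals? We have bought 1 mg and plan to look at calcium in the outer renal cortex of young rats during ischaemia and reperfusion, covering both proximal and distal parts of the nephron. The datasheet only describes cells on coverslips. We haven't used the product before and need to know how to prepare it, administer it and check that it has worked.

I'd load the kidney locally, since intravenous dosing uses much more dye and labels distal segments poorly. Rhod-2 accumulates in mitochondria, so choose Cal-520 AM or Cal-590 AM if you need cytosolic calcium. Treat these conditions as starting points for two or three pilot rats under your approved protocol.

- Dissolve 1 mg in 220 µL anhydrous DMSO (about 4 mM). Store 10 µL aliquots dark and dry at −20°C.
- Just before use, mix one aliquot with 2 µL of 20% Pluronic F-127 and add saline to 400 µL (about 100 µM).
- Anaesthetise the rat, maintain 37°C, stabilise the exposed kidney and loop the renal artery.
- For proximal tubules, slowly inject 20 to 50 µL under the capsule. This route barely labels mouse collecting ducts, probably through poor access, and rats may be similar. Plan to load distal segments by micropipette, into the lumen or adjacent interstitium at several sites. Wait 30 to 45 minutes.
- Image by two-photon at about 820 to 850 nm, or confocal at 561 nm, collecting 575 to 630 nm. Proximal tubules have a brush border and stronger autofluorescence.
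- Look for intracellular signal above a preloading image and a rise with local ATP (100 µM). Check each segment separately, since unloaded cells look unresponsive. If both signs are absent everywhere, test the stock on cultured cells.

Record five minutes of baseline before occlusion, since collecting ducts can oscillate spontaneously, and include a sham for drift. Ischaemia depolarises mitochondria and can cause dye loss, so dimming need not mean that calcium has fallen.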